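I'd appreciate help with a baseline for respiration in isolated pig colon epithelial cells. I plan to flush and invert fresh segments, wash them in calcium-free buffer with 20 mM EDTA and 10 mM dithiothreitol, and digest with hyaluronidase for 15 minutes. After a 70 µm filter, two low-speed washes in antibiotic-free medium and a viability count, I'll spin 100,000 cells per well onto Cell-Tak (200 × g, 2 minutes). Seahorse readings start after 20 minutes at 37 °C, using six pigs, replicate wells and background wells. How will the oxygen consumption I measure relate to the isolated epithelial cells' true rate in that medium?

Your background-corrected readings should be a good estimate of the isolated cells' true respiration in that medium, within ordinary counting and plating error.

With colon tissue and no antibiotics, it is natural to wonder whether bacteria account for some of the signal, since background wells would not correct for them. The numbers make that unlikely. As a rough estimate, 100,000 epithelial cells consume on the order of 100 pmol of oxygen per minute, while a vigorously respiring bacterium uses up to about 0.1 fmol per minute. Adding even 10% would take around 100,000 fully active, oxygen-using bacteria per well.

Your preparation works strongly against that. Flushing removes most of the load, dithiothreitol loosens the mucus that holds much of the remainder, and each low-speed wash pellets epithelial cells while leaving most free bacteria in the discarded supernatant. Some will stay attached, but colonic bacteria are predominantly anaerobes that consume little oxygen. The facultative minority would need hours to multiply to a meaningful level, and you begin reading after 20 minutes.

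Go ahead as planned. Take the baseline from the first few stable cycles, express it per viable cell plated, and average the replicate wells within each animal, so that the six pigs are your independent observations.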